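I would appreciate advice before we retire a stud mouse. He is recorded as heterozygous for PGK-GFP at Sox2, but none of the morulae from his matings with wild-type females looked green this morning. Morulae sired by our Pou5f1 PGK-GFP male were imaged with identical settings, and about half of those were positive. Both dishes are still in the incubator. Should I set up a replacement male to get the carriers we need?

Keep him, and image the same embryos again at about embryonic day 4.5. PGK reporters can become visible when their host genes turn on strongly, which is around the 8-cell stage for Pou5f1 but only in blastocysts for Sox2. Your green morulae therefore confirm that the microscope works without telling you when the other line should glow. Expect about half of his embryos to turn green after onset. Because this pattern rests on just two loci, genotype some bright and dark blastocysts before relying on colour alone.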